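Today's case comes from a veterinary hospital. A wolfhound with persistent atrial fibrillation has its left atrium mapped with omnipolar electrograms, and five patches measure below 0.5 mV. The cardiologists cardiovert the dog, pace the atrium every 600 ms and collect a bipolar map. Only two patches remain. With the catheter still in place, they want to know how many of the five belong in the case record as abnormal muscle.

They cannot tell yet, because they changed rate along with rhythm. Some muscle loses voltage only when driven quickly. In people, expect most vanished patches to return with rapid pacing. In dogs, that needs checking. So remap at about 250 ms, keeping the catheter, settings and pacing site unchanged, confirming 1:1 capture and watching blood pressure. Patches still low at 600 ms are fixed, those low only at the fast rate are functional, and those normal at both are unconfirmed. Record fixed and functional patches as reproduced, although neither proves fibrosis.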